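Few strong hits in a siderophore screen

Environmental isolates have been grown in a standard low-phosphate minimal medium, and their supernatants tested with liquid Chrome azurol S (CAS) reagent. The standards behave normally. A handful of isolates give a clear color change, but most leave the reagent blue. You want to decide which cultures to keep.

**Possible cause:** The carbon source may be hiding good producers. Some make almost nothing on succinate, while others fail on glucose. Normal standards cannot reveal this.

**First remedy:** Discard nothing yet. Inoculate washed cells into parallel glucose (20 mM) and succinate media without added iron. Add a 5 mM benzoate series if you can. Assay on days 3, 5, and 9, and judge each isolate by its highest titer.

**Second remedy:** Try about 70 mM phosphate beside one-tenth strength on several isolates, noting biomass and final pH. Some strains lose over half their output at low phosphate, possibly in part through weaker buffering. Keep full strength if it helps, and dilute supernatants and medium blanks fivefold with water. Confirm that diluted medium reads like water with CAS. Convert (blank − sample)/blank at 630 nm against desferrioxamine B in equally diluted medium, then correct for dilution.

**If signals stay weak:** Return to low phosphate if dilution makes them undetectable. Poor growth, or a halo on CAS agar despite a negative liquid result, means you should try another medium.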